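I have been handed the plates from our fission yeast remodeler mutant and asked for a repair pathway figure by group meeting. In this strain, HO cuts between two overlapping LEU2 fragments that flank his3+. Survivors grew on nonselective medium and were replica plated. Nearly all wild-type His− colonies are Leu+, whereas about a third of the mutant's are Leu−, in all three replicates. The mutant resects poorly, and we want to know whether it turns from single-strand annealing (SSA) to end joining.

I should sequence the His− Leu− colonies before giving them a pathway. The replica only tells me whether cells grew without leucine, and a colony can carry a correctly annealed LEU2 yet fail that test. That whole third could be SSA, in which case my figure would show a switch that never happened. Three matching replicates would simply share the error, and extra incubation is no guarantee against it.

Here is what the job needs.

1. I will label the class unassigned and pick it from the nonselective masters, taking 20 per strain, or all there are in the wild type.
2. I will amplify and sequence the junctions beside parental and Leu+ controls. Intact LEU2 with the intervening DNA gone means SSA. End joining requires seeing its junction, and failed PCRs stay unresolved.
3. With f as the fraction of tested double negatives carrying the SSA product, each strain's SSA share is (His− Leu+ + f × His− Leu−) / all colonies, corrected for uninduced background. I will give f a binomial interval and sequence more if a minor pathway matters.
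4. I will follow cutting by qPCR across the HO site relative to an uncut locus.
5. I will follow product by qPCR across the rebuilt junction, dividing each time point by that strain's 24-hour value. This needs no marker expression, but I must read it beside the cutting curve, since late cutting also makes late product.
6. I will show survival, timing and junction type in separate panels. Fewer survivors and late product with normal junctions would support inefficient or delayed SSA, without implying more end joining.

I can also restreak confirmed SSA clones without leucine and wait longer. Recovery would suggest a growth lag or reversible silencing, though the cause is unknown. The evidence for this mismatch is thin, so I cannot assume f. If the sequences agree with the plates, the counts stand.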